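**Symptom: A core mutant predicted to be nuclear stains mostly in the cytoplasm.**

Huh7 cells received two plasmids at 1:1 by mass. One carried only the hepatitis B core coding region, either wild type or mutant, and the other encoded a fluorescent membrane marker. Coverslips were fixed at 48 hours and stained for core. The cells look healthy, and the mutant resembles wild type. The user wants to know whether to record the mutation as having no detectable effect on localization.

**Assessment.** An equal plasmid mix is a concern when the second plasmid supplies viral polymerase, as it may when core mutations also disrupt the overlapping polymerase gene. Excess polymerase tends to keep core cytoplasmic, and such experiments should start with polymerase plasmid below one-fifth of the core plasmid mass. Here the second plasmid encodes a membrane marker, and neither construct makes polymerase. Keep the 1:1 mix and evaluate the mutant normally.

**Action.**

1. Verify that mutant and wild type had the same core plasmid dose, fixation time and antibody. Use the same microscope settings for both.

2. Examine the pair at a few doses and times. Wild-type core can be substantially nuclear at low doses or during the first day or two, becoming cytoplasmic as it builds up. A single condition gives an incomplete baseline.

3. Run a Western blot with a loading control to see whether the two proteins are expressed comparably. Unequal abundance can change localization independently of any transport defect.

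4. Code the coverslips and classify about 500 core-positive cells per sample as mainly nuclear, mainly cytoplasmic or mixed. Use a DNA stain to locate nuclei, and complete three independent experiments.

5. Compare the mutant with the wild type from its own experiment. Another laboratory's percentages are a poor reference because Huh7 baselines vary.

6. Check the result by blotting nuclear and cytoplasmic fractions, with markers for each compartment. Bear in mind that fractionation may miss a small shift that imaging detects.

**Resolution.** If the mutant still tracks wild type at comparable expression, record no detectable change in localization under the conditions tested. The cytoplasmic staining was already obtained without added polymerase, so there is no helper dose to reduce and no reason to introduce a polymerase titration.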